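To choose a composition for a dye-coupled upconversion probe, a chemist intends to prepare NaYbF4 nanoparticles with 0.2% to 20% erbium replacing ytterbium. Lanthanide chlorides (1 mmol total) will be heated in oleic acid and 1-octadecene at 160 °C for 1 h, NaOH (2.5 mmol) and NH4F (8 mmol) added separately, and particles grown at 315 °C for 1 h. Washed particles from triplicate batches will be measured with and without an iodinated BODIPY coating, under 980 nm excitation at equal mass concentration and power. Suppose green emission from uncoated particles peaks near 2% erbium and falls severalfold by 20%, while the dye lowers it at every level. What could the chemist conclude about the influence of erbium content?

Ytterbium absorbs the 980 nm light and passes the energy to erbium, which emits green after successive transfers. At very low erbium content there are few emitters, so adding more increases the signal. At higher content, erbium ions are close enough to cross-relax and to pass energy to quenching sites, and the absorbed energy is shared among more ions, making a second excitation of any one less likely. These opposing effects produce an optimum.

Could changing the composition also change particle size or crystal phase enough to explain the trend? Both affect brightness, but Er3+ and Yb3+ have the same charge and differ in radius by only about 2%. Even 20% substitution shifts the average lanthanide radius by only about 0.4%, much less than doping with a large ion such as gadolinium would. With total lanthanide, reagents and heating held constant, modest size differences are possible, but they are unlikely to produce a peak followed by a severalfold fall across triplicate batches. The reduction in ytterbium from 98% to 80% also lowers absorption by only about a fifth, well short of the observed decline.

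Lower emission after coating is consistent with the dye taking up excitation energy from the particles or absorbing their emitted light, although intensity alone does not identify the pathway. Because it occurs at every composition, none of the tested erbium levels escapes this quenching.

The chemist can conclude that erbium content controls green brightness, with too few emitters below about 2% and concentration quenching dominating at higher levels. Under these excitation conditions, about 2% erbium is the best choice for green output from the uncoated particles and the sensible starting composition for the dye-coupled probe.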